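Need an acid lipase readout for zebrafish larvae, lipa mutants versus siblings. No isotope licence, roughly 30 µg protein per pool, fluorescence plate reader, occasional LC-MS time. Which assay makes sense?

Use 4-methylumbelliferyl palmitate with and without Lalistat 2, taking the difference as LAL activity. It needs only 1 to 3 µg protein per well, so one pool covers triplicates of both conditions.

- Sonicate larvae on ice in about 50 µL of buffer with 0.1% Triton X-100, and spin briefly.
- Preincubate for 10 minutes with inhibitor or DMSO. Titrate 0.1 to 10 µM first, since potency may differ in fish.
- Assay in 100 µL of 0.1 M acetate, pH 4.0, with about 0.25 mM substrate, 0.02% cardiolipin and 0.7% Triton X-100. Start with 30 to 60 minutes at 28 °C and check linearity.
- Raise the pH with 100 µL of 1 M Tris, pH 8, and read promptly in black plates at 360 nm excitation and 450 nm emission. Include substrate blanks and 4-methylumbelliferone standards spiked into lysate, since pigment can quench.

Use larvae at 5 days or later if your approvals allow, because maternal enzyme can mask the loss earlier. Genotype from fin clips before pooling, as heterozygotes will pull down the sibling value.

The oleate ester is a good substitute if it's easier to get. I'd save the LC-MS time for cholesteryl ester accumulation, which shows that the enzyme loss matters in the animal.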